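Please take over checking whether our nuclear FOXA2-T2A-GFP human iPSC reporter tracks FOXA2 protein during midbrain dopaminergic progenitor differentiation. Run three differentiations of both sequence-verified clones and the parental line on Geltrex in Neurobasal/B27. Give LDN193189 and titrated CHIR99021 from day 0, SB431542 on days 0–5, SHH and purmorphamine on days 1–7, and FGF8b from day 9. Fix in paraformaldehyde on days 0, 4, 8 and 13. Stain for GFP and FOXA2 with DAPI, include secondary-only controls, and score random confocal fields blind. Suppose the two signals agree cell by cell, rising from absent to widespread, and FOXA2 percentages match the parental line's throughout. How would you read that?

My first question is whether the two signals could agree for the wrong reason. Both are nuclear, so bleed-through or antibody cross-reaction could mimic faithful reporting. However, the parental line has no GFP and would expose FOXA2 staining leaking into that channel. It also gives FOXA2 percentages that GFP cannot have inflated, and the clones match them. The negative day 0 cells and secondary-only controls make general background an unlikely explanation.

Next I wonder about GFP outlasting FOXA2. T2A yields separate proteins from one transcript, so they are made together but degrade independently, and a cell that switched FOXA2 off could stay green. That would matter in a lineage where expression is transient. Here, though, the protocol drives cells towards midbrain floor plate, whose progenitors turn FOXA2 on and keep it on. Any sizeable population that had lost it while retaining GFP would also have appeared as a mismatch in the cell-by-cell scoring.

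The edit itself could disturb FOXA2, since T2A leaves a short tail on the upstream protein and skipping is sometimes incomplete. Yet two sequence-verified clones follow the parental time course, which argues against a meaningful effect on induction. Agreement would also say little if every sample were wholly positive, but this series runs from absent to widespread. A lag of some hours could hide between fixation days without undermining tracking on this timescale. FOXA2 alone does not establish dopaminergic identity, but the question is only whether GFP follows the protein.

None of these risks holds up well against the design, so I would go ahead as planned. Given those results, I would be fairly confident that the reporter identifies FOXA2-positive cells, as judged by staining, across days 0 to 13 of this differentiation, with little risk that the agreement is an artefact.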